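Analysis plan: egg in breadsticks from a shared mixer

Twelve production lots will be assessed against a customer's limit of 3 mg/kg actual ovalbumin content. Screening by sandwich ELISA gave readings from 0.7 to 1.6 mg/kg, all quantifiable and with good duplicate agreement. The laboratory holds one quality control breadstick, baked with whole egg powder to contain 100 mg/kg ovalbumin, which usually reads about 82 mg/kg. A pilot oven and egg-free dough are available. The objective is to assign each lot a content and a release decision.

**Rationale.** Recovery will be measured around 3 mg/kg. Dividing by 0.82 would pass every lot, but recovery of baked egg can fall from about 80% at high levels to 35–40% at a few mg/kg. That correction could therefore report half the true content, however well duplicates agree. These rough figures rest on one kit and recipe, and the cause is unknown, so they will guide only our assessment of risk.

**Interim status.** Each reading divided by the limit gives the recovery below which that lot fails. These values run from 23% to 53%. With trace recovery in breadsticks unknown, all lots will stay on hold.

**Procedure.**

1. We will prepare a blank dough and doughs targeting 1.5, 3, 6 and 15 mg/kg in the finished product. Egg powder will be added as a diluted flour premix before baking under production conditions.
2. True concentration will be the mass of ovalbumin added divided by the mass of baked breadsticks, which accounts for water loss.
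3. Each reference will be extracted four times alongside the lots. Recovery will be its mean reading divided by its true concentration.
4. One factor will be used only across levels where recovery is demonstrably flat. Elsewhere, a reading y will be converted as c1 + (y − y1)(c2 − c1)/(y2 − y1), where y1 and y2 are the bracketing reference readings and c1 and c2 their true concentrations.
5. Lots reading below the lowest egg-containing reference will be reported as below that level, without extrapolation.
6. A second analyst will independently prepare a 3 mg/kg reference to check the curve.

**Decision rule.** A lot will be released only if it reads below the independent reference by more than the measurement uncertainty. Routine LC-MS/MS will not be relied on to settle borderline lots, because its detection limit may exceed the customer's limit.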